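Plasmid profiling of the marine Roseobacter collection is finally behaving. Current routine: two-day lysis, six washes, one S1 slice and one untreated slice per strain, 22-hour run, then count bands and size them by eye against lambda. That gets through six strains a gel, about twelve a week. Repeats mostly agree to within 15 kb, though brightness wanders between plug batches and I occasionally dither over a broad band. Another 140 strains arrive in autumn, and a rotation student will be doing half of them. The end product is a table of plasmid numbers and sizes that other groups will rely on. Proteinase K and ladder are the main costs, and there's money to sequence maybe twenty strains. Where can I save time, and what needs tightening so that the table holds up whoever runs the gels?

The biggest saving is to drop the routine untreated lane, which gives you eleven strains plus a control per gel for the same ladder cost. Run untreated slices only for ambiguous strains or where you want to investigate topology. Some circles band without S1, so confirm any linear call with a single cut well away from the putative ends, which gives two fragments if linear and one if circular.

- Try overnight lysis, half the proteinase K and four washes on six known strains, including awkward ones. Adopt whatever preserves the profiles, and keep the 22-hour run.
- Harvest at a fixed growth stage and OD, and standardise slice size and S1 dose and time. That should steady the brightness.
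- Include the same sequenced strain in every plug batch and gel, and repeat runs where it loses a band or shifts beyond your usual 15 kb.
- Size from unsaturated images in GelJ or similar software, with ladders at both edges and the centre. Have both of you score a dozen strains blind before splitting the collection.
- Flag broad bands as possible doublets and rerun them with less DNA and a narrower pulse range. Brightness alone can't settle it, because copy number varies. Even a matching band in both lanes can hide a second plasmid, since a similarly sized circle can stay in the untreated well and join the band after S1.

Sequence about twelve ambiguous strains and eight ordinary ones with long reads, so that you also learn how often clean profiles undercount. In the table, report counts as minimums unless a validated assembly backs them, with sizing uncertainty, the size range covered and sequencing status. Small plasmids can run off, so add a conventional miniprep gel if the counts should include them.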